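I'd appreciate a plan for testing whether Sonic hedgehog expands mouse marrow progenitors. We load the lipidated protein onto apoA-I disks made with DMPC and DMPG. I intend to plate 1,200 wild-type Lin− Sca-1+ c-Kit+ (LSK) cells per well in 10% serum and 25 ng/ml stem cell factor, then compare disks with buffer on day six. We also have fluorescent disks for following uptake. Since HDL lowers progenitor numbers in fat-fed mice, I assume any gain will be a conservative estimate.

Your estimate is more likely to be inflated. In fat-fed mice, HDL may simply reverse proliferation driven by excess cholesterol. With normal sorted cells in medium like yours, cargo-free disks can increase both the overall cell yield and the number of LSK cells. You could therefore see a gain even if hedgehog did nothing.

First, and most importantly, add a cargo-free disk arm to every sort. Use the same DMPC/DMPG ratio and the same total lipid and apoA-I doses as in the hedgehog arm, remembering that some particles in the loaded stock may carry no hedgehog. Keep the buffer arm, and feed all three identically, for example by changing half the medium every 48 hours.

Second, bring any residual detergent to the same level in the controls, and test a range of cargo-free doses for the full six days. Support for the carrier effect is still slim and its mechanism is unresolved, so this is your check on its direction and size.

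Third, report viable totals together with absolute LSK numbers, where LSK number = viable count × LSK fraction of viable cells. The fraction can fall while the number rises.

Fourth, work out two ratios for each sort. The carrier effect is cargo-free disks ÷ buffer, and the added hedgehog effect is loaded disks ÷ cargo-free disks. Compare arms across independent sorts with paired tests.

Fifth, keep pathway readouts separate from growth. Disks can expand these cultures without measurable β-catenin stabilization, and a negative signaling result is no reason to drop their growth control.

Sixth, sample uptake within the first few hours as well as later, and express fluorescence per cell within each gate. Cells that divide more may look dimmer through dilution, and the mix of cell types will shift.

If hedgehog beats the matched carrier, transplant the cells before concluding that it expands functional stem cells.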